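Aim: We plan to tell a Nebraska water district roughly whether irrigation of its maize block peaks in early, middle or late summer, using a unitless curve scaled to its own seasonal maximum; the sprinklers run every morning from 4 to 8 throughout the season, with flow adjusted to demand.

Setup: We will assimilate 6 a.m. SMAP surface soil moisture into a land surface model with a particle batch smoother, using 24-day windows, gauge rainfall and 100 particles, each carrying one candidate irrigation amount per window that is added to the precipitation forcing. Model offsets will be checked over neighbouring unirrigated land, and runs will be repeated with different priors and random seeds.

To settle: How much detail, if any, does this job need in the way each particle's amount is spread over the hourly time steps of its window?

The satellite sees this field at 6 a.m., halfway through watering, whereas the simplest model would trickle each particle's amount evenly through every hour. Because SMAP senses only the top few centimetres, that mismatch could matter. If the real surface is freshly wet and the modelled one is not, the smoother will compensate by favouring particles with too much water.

Would that extra water change what we tell the district? It could if they wanted volumes, because closing even a small moisture gap may take a lot of irrigation. Evidence on this bias is mixed and it may not hold everywhere, so before quoting any total we would need to check it by running equal water through our model under both schedules.

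Our curve, however, is divided by its own maximum, and any factor common to all windows cancels. The shape would be at risk if the schedule changed during the summer, say from morning to evening watering, but these sprinklers keep the same hours every day. Only the flow changes, and that is the signal we want. Canopy growth and drainage may make the inflation somewhat uneven, which could swap two nearly tied windows but is unlikely to move a clear peak.

We can spread each particle's amount evenly over its window, carry out the planned checks, and report whether the peak falls in early, middle or late summer.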